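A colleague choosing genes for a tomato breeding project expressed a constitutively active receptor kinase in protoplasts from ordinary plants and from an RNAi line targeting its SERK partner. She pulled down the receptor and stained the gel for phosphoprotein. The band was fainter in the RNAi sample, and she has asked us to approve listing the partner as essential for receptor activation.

Measure phosphorylation per unit of receptor, and repeat the test with the partner still present, before listing it. A faint phosphoprotein band may just contain less protein. Depleting a co-receptor can lower receptor abundance even when disabling the receptor's own kinase raises it.

She should immunoprecipitate from equal total protein, stain with Pro-Q Diamond followed by Sypro Ruby, and divide the first signal by the second for the receptor band. If the Sypro band itself is weaker in the RNAi line, that comparison mixes receptor loss with any activation defect.

Next, she should give ordinary protoplasts the receptor plus a neutral construct, wild-type SERK or a kinase-dead SERK that acts as a dominant negative. She can adjust plasmid doses until receptor levels match, set the neutral ratio to 100%, and gauge background with inactive receptor. A lower ratio and weaker downstream response with mutant than with wild-type SERK would support the listing.

The abundance effect is known for SOBIR1 in Nicotiana benthamiana, so her own gels must establish whether it occurs in tomato.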